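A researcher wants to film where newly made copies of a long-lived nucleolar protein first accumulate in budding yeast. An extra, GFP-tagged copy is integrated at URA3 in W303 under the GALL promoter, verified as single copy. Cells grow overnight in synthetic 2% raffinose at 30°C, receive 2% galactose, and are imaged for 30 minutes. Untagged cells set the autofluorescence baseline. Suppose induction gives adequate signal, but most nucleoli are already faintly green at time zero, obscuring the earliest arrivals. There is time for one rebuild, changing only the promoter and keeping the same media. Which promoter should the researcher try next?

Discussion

Begin with the source of the signal at time zero. Untagged cells account for autofluorescence, and the glow is nucleolar, so it is almost certainly tagged protein. Extra integrations have been excluded. Because most cells are affected, a steady leak during overnight growth is more plausible than occasional accidental induction. A long-lived protein concentrated in a small compartment makes even slight leakage visible.

Next consider what keeps the promoter off. Raffinose does not impose the strong repression that glucose does. Gal4 is already bound upstream, and silence depends chiefly on Gal80 masking it. Gal80 represses most effectively when several neighbouring Gal4 sites allow its dimers to stabilise one another. GALL is a shortened GAL1 promoter with part of that array removed. The truncation lowers induced output, but it can also weaken this cooperative repression, so a weaker promoter need not be tighter in raffinose.

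This matters for the tempting choice, GALS. It removes still more of the upstream array, offers no restoration of cooperative repression, and would reduce signal in a film lasting only 30 minutes, part of which is spent waiting for GFP to mature. Its low background in glucose would be little guide to this medium. Copper, methionine or hormone control would require different additions or an extra transcription factor, which the constraints exclude.

Full-length GAL1 restores the complete array and responds to the same galactose addition. The main objection is its strength, since excess protein could saturate nucleolar binding sites and spill elsewhere. However, the question concerns the first arrivals, when little has accumulated, and faster synthesis should make those detectable sooner.

The researcher should rebuild with the full-length GAL1 promoter, again as a single copy at URA3. A darker starting point is reasonably likely, although residual leak remains a risk with so stable a protein. Localisation should be judged from the earliest frames that rise above the untagged baseline, before overexpression has had time to distort it.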